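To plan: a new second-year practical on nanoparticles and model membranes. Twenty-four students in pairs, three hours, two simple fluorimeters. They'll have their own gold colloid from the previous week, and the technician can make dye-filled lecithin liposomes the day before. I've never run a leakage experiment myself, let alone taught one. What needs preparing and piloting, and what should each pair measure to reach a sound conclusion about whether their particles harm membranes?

I'd have each pair measure four endpoint samples, since six pairs per fluorimeter leaves little time for kinetics. These are liposomes with buffer, gold-free citrate solution, low-dose gold and high-dose gold. Read each after 20 minutes, add Triton X-100 to 0.1%, and read again. Compare the before-to-after ratios, which largely corrects for gold dimming the fluorescence. Percentage release above background is 100 × (sample ratio − buffer ratio)/(1 − buffer ratio).

Ask the technician for 100 nm extruded liposomes containing 50 mM carboxyfluorescein at pH 7.4, separated from free dye on Sephadex G-50 in osmotically matched sucrose buffer. Refrigerate them in the dark. About 20 mg of egg PC is ample at 25 to 50 µM per cuvette.

Give half the pairs that buffer and half an NaCl version of equal pH and osmolarity. Citrate gold can cause leakage in saline yet almost none in sucrose, and gold-free controls cannot reveal that dependence.

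Pilot everything in both buffers a fortnight ahead with student-made gold. Check that day-old liposomes brighten at least fivefold with Triton, readings stay on scale, and the highest gold dose leaves plenty of signal. Salt may turn the gold blue through aggregation, so have students record colour. Keep the pilot data as a backup.

Allow 30 minutes for briefing, 110 for staggered bench work and 40 for pooling results. Citrate gold may cause little leakage, so demonstrate a positive control such as melittin. Students should claim damage in their buffer only if release exceeds its citrate control beyond class scatter, and otherwise conclude that there was no detectable leakage under these conditions. Release only in saline means the damage needs both gold and salt.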